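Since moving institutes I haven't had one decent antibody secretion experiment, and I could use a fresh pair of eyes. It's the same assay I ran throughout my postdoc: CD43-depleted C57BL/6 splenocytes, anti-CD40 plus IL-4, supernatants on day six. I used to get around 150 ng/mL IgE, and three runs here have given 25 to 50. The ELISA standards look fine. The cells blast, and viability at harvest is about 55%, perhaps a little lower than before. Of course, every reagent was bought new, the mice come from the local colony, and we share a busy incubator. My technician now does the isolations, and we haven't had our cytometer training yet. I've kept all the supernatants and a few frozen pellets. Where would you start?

I'd suspect the new FBS first, then IL-4 or anti-CD40 potency. Start by measuring IgG1 and IgM in your saved supernatants. Preserved IgG1 suggests marginal IL-4 or possibly serum low in glucocorticoids, which support IgE switching with little effect on IgG1. Everything being low suggests poor growth or activation.

1. Compare two or three serum lots, ideally including your old one, against 10, 30 and 100 ng/mL IL-4. Confirm the medium contains 50 µM 2-mercaptoethanol. If IgG1 is preserved, also try 100 ng/mL corticosterone for six hours on days two and three. It raises IgE even in good serum, so look for the gap between lots closing.

2. Check that the anti-CD40 clone matches your old one, and titrate it from 0.3 to 3 µg/mL.

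3. Split a spleen with your technician to compare isolations, and count live cells at harvest to distinguish fewer cells from less IgE per cell.

Use inner wells surrounded by PBS to limit evaporation. If nothing restores IgE, try a quieter incubator and mice from your former supplier.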